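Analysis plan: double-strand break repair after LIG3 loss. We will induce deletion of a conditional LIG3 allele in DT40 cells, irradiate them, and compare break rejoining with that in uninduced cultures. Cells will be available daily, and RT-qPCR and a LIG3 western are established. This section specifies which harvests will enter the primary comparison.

Selecting harvests by loss of the western band would confuse dying cells with repair-deficient ones. Extract ligation collapses by days 2 to 3, whereas the band outlasts the onset of apoptosis around day 4. Activity will therefore determine eligibility.

We will score apoptosis and prepare whole-cell extracts from both groups daily through day 5, plus day 3.5. Extract (0.5 to 2 µg) will be incubated with 50 ng of cohesive-ended linear plasmid in ATP and magnesium buffer for one hour at 25°C. After deproteinization and electrophoresis, we will compare products/(products + linear substrate) with a dilution series of control extract. This reaction mainly reports LIG3. Depleted extract must remain inactive at 5 µg and regain activity with about 5 ng of purified LIG3.

The primary comparison will use harvests with minimal activity and baseline apoptosis, provisionally days 3 and 3.5, regardless of the band. Cellular repair may remain normal because LIG4 and LIG1 support it. Reports from other laboratories are mixed, so our own time course will fix the final days.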